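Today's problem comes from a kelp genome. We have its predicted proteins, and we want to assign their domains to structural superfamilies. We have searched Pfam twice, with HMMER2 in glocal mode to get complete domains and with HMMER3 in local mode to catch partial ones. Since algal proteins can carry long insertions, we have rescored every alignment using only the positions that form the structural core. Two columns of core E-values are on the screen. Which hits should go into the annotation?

You may want to draw one line at 0.1. You may even expect HMMER2 to cause more trouble, since rescoring forgives the loops it was forced to align. But it is HMMER3's wrong hits that tend to look more convincing. Expect roughly four fifths of its reported wrong hits to clear that line, against half of HMMER2's. Each program needs its own line, and here is how you find it.

First, mark the fold-critical positions from DSSP secondary structure. If there is no structure, combine conservation, predicted secondary structure, complexity and globularity, weighting each by its best true-positive rate minus false-positive rate on known structures. Models with no such positions fall outside this method.

Second, map known superfamilies to all their domain models, and search their sequences against the whole library. Hits to other models are your negatives.

Third, split each score into core and remnant sums, and convert both to E-values with the model's calibration and your database size.

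Fourth comes the step to underline. Separately for each program, calculate FPR(t), the number of reported negatives with core E ≤ t divided by all its reported negatives. Pick one target rate and read off two cutoffs. For 1%, start looking near 1e-6 for HMMER2 and 1e-9 for HMMER3. Repeat for the ratio of core to remnant E-value, where small means the core supports the match.

Fifth, before cutting anything, pair kelp hits to the same model that overlap by at least 90%. Average (1 − FPR) × model coverage over the two programs, with zero for a missing hit.

Finally, check errors and sensitivity on held-out superfamilies, and inspect strong negatives for real structural similarity. Report counts too, and remember that FPR is not the share of accepted hits that are wrong. My starting values rest on limited evidence, so trust your own curves, and redraw them when the search setup changes.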